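Seeing more MPP8 protein on a stretch of DNA, a hasty reader concludes that more of the silencing complex HUSH has arrived. But MPP8 also binds there without HUSH, and its signal can rise while the complex is leaving. You have to follow the defining subunit, TASOR.

Similarly, ACSA-2 beads, meant to collect astrocytes from young mouse brain, also collect cells of the myelin-forming lineage, probably because some bear the same antigen. Their transcripts get reported as astrocyte transcripts.

In both cases, a label has more owners than we assumed, and one owner gets all the credit.

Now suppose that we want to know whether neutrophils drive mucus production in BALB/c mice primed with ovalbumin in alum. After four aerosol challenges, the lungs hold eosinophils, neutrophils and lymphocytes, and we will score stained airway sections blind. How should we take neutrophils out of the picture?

The obvious tool is the anti-Ly6G antibody 1A8. Ly6G is our MPP8 or bead antigen, neutrophils are the intended owner, and eosinophils are the overlooked one. Any mucus that depends on lost eosinophils would be blamed on neutrophils. And unlike the astrocyte worker, who can strip out contaminants beforehand, we want our bystanders left intact, so we need a comparison.

In type 2-inflamed lungs, 1A8 is not reliably neutrophil-specific. Eosinophils can fall too, probably because many express Ly6G. Use it, but count both populations in treated and isotype mice without relying on Ly6G, and verify them on cytospins. If eosinophils decline, add an anti-CCR3 arm with its own isotype, sparing neutrophils and removing eosinophils at least as thoroughly. Credit neutrophils if 1A8 reduces mucus and either eosinophils are preserved or their separate removal does nothing.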